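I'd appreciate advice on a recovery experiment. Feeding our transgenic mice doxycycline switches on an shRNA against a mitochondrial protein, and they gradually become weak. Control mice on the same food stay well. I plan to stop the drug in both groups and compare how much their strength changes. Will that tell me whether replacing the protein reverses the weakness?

It cannot settle that alone. Stopping doxycycline also removes a mitochondrial translation inhibitor that may hurt only deficient mice, so healthy controls cannot separate drug relief from rescue.

Keep doxycycline unchanged and randomize weak mice to empty vector or an shRNA-resistant transgene, dosed for near-normal expression without overloading the heart. Confirm protein levels in tissue, and run withdrawal as a comparison. Improvement over empty vector supports rescue by the protein.

Reports of this sensitivity are mixed, so check whether doxycycline worsens animals depleted by another method.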